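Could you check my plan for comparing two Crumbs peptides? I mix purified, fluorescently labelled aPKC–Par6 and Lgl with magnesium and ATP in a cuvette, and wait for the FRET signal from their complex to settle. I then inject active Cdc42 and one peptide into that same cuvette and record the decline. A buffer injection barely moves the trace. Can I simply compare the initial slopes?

Yes, you can. Trouble arises when this complex is isolated on beads and washed. It then behaves as mostly nucleotide-free, so added ATP triggers rapid release and bypasses the slow ADP departure that regulators appear to speed up. Those preparations need Mg-ADP loading before a cold assay with modest ATP.

Your complex forms in Mg-ATP and stays there, with no isolation step to leave it empty. Go ahead without preloading. Normalize each trace to its pre-injection signal, subtract the buffer trace, and compare replicate initial slopes at matched peptide concentrations.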